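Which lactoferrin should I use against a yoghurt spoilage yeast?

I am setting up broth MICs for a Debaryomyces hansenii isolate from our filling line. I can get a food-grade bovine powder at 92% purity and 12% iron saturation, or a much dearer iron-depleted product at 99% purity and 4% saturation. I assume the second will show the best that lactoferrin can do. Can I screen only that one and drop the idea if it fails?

Screen both, because the expensive one could easily be weaker. Purity times empty-site fraction gives about 0.81 and 0.95, suggesting similar performance. That calculation ignores lactoferrin fragments, some of which inhibit yeasts much more strongly than the full protein. An intact preparation can need roughly 16 times the concentration of a fragment-rich dairy powder despite carrying less iron.

The most useful first check is an overloaded gel. Put about 100 μg of each product on SDS-PAGE beside a normal 2 μg lane. Watch for additional bands at roughly 15, 20–30 and 50–60 kDa, and verify them by MALDI-TOF. Predict from that profile, since premium products sometimes contain fragments too.

Then separate product from iron status:

1. Keep some of each product untreated.
2. Strip some of each by dialysis against citrate at pH 3, followed by water, allowing a day for each.
3. Load some of each with two moles of ferric nitrilotriacetate per mole of protein, and dialyse away the excess.
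4. Determine the recovered protein concentration and measure iron by ICP-MS. Saturation in percent is 100 times the moles of iron, divided by twice the moles of lactoferrin.
5. Read all MICs side by side under identical conditions. Go up to about 1,024 μg/ml, as a weak product may show no endpoint at 256.

The stripped samples tell you how much source matters, and each product's three versions tell you how much iron matters. Treat a one-well shift as unresolved. A potent powder can withstand stripping and become inactive when loaded, so iron reversal does not mean that the product with most empty sites will win.

The size of the gap is provisional, and the role of fragments is inferred from correlation. Testing size fractions would check it. Finally, challenge real yoghurt, because defined broth may not predict food, and do not expect protection against most moulds.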